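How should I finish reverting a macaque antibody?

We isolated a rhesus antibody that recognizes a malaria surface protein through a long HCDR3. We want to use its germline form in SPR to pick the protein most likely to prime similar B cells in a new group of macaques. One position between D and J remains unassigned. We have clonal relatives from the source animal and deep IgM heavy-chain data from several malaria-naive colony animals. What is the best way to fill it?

Most people would build a tree from the relatives and read off the ancestral residue. That estimates what happened in the source monkey. Your next animals will trim and join their segments independently, and their usual residue may be neither the mature nor the D-encoded one.

The colony data address that question. Restore the clearly templated positions using rhesus D and J genes. Then make a query spanning the D motif to the anchored end of HCDR3, with the original spacing and a wildcard at your gap. Accept either germline or mature residues where D was mutated, and place no constraint on the V-D junction. Begin with loops of your antibody's length and add other long loops if needed.

Collapse the matches to one per clonotype per animal. For all twenty amino acids, calculate frequency as count divided by total matches. Put the leader in your SPR reagent, whatever it does to affinity.

Repeat the tally omitting each monkey in turn, and flag a sparse or close result. Support for this approach comes from a single human antibody, so check promising proteins against several natural macaque junctions too.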